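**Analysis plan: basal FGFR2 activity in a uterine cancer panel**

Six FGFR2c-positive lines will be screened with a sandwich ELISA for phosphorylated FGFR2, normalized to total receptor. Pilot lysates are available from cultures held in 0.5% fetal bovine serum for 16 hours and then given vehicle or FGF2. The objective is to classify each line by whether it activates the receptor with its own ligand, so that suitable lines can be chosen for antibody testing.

Basal readings arise from whatever ligand is available just before lysis. Overnight starvation can lower cellular FGF2 while leaving the receptor responsive, so the pilot lysates alone cannot classify any line as negative.

The primary analysis will therefore use new cultures kept in 10% serum, with parallel cultures in 0.5% for 16 hours as the comparison. Each condition will receive vehicle, FGF2 (10 ng/mL), infigratinib (300 nM), or both for 30 minutes, all with heparan sulfate (5 µg/mL). Endogenous FGF2 will be measured in vehicle lysates from both conditions.

Basal activity is defined as the phospho-to-total ratio with vehicle minus that with inhibitor alone. Lines with basal activity and FGF2 in full serum will be candidates. Loss of both after starvation, with an intact response to added FGF2, will be scored as probable loop interruption. Because serum may contain activators, confirmation will require FGF2 neutralization and knockdown.

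Evidence for serum dependence is limited and differs between laboratories using different cells, so we will assess it separately for every line.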